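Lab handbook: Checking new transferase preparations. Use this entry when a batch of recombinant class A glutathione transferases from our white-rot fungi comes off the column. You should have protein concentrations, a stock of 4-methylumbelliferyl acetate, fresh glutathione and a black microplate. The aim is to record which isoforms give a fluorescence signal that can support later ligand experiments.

1. Test each isoform at zero and 5 mM glutathione, because glutathione stimulates some and silences others. Wells lacking it are real assays and cannot serve as negative controls.
2. Read 2 µM protein with 200 µM substrate for an hour, since unaided turnover is slow.
3. Give each condition an enzyme-free blank, because glutathione itself cleaves the ester.
4. Accept a slope clearly above blank in either condition, provided a mock purification is inactive, since host esterases can imitate it.
5. Measure ligand inhibition without glutathione, where even the silenced isoforms can report binding.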